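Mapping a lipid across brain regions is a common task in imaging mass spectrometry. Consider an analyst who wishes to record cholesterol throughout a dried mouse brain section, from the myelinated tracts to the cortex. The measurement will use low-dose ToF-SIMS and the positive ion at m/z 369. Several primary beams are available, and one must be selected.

It is tempting to rank beams by how little they fragment the analyte, but preservation and detection are different properties. In this measurement, 40 keV C60 fragments cholesterol more than 70 keV Ar/CO2 and still produces more signal at equal dose. With Ar/CO2, cerebellar grey matter all but disappears. C60 can lose grey matter too, and its performance differs among laboratories.

Water clusters are therefore the starting choice whenever grey matter is needed. They are also gentle, yet they reveal cholesterol in grey and white matter alike. Suitable conditions are 70 keV, approximately 20,000 molecules per CO2-doped cluster and approximately 1e12 ions/cm².

The analyst confirms the selection on a spare section, exposing adjacent fresh cortical areas to water or the customary beam at identical dose in positive mode. A water yield that is higher by well over the variation between areas shows that the customary beam under-detects.

Where only C60 and Ar/CO2 are fitted, use C60 and never equate blank grey matter with absent cholesterol. Everywhere else, begin with water.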